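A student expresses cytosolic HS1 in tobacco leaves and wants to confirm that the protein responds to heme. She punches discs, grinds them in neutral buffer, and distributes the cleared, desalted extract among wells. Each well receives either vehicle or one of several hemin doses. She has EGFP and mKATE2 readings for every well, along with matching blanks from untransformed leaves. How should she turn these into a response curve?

Both blank-corrected signals scale with sensor amount, which cancels in R = EGFP/mKATE2. If a fraction f binds heme and loses a fraction q of its green emission, R = R₀(1 − qf), where R₀ is the heme-free ratio.

Hemin raises f only if it reaches the sensor. With intact discs, bathing can fail, probably through poor uptake, although labs' findings vary. Her discs were ground first, so no barrier remains.

She should therefore plot R divided by the vehicle ratio against hemin dose as usual, checking for a decline toward a plateau.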